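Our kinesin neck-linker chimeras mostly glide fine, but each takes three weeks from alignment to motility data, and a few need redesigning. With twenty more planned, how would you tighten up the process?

I'd run the twenty as two overlapping batches and screen them before purification, since handling constructs one at a time is probably your biggest cost.

Design them all in one sitting. Compare your failures with the successes for junction position, neck-linker length and coiled-coil register, then apply the boundaries that worked. For doubtful designs, order a second junction now, which costs much less than another three weeks.

Build one Golden Gate acceptor per motor backbone, with a dropout cassette in place of the neck linker and your usual tags. Neck linkers are short enough to insert as annealed oligos, so a batch takes a day to assemble. Send two colonies each for whole-plasmid sequencing and start expression while you wait.

Assuming you use E. coli, induce 10 to 50 ml cultures overnight at 18 °C and capture motors from clarified lysate on coverslips coated with anti-tag antibody. Validate this first with one good chimera and one failure, and fall back on parallel nickel spin columns if lysates behave badly. Reserve full purification for the measurements you'll publish.

Use one tubulin lot, a fixed temperature, automated tracking and a wild-type control every session. Before redesigning a slow or immotile construct, check its expression and microtubule binding, because a motor that binds but barely moves may be your most interesting result.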